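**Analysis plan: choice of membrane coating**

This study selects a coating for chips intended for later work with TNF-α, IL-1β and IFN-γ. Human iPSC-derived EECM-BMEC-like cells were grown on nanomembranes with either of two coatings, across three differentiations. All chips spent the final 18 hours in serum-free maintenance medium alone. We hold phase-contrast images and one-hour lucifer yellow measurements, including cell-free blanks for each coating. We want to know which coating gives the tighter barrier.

Tracer passage reflects both the junctions between cells and any membrane left uncovered. Combined TNF-α, IL-1β and IFN-γ can remove these cells at only 50 to 100 pg/ml each, so stimulated cultures need a low-dose titration. These chips received only maintenance medium, which rules out cytokine overdose, and the standard comparison applies.

We will calculate endothelial permeability from 1/Pe = 1/Ps − 1/Pm, where Ps is whole-chip permeability and Pm is the matching blank. We will compare log Pe between coatings, blocking by differentiation, and report the ratio with its confidence interval, alongside any failed chips.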